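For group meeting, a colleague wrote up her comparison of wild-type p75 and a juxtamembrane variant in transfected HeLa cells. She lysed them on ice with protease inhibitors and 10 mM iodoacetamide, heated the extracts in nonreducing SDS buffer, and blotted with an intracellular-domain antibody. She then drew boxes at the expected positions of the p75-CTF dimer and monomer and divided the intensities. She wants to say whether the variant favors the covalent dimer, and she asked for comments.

Dropping the reductant is the routine way to preserve a disulfide, but with p75-CTF it can produce a smear at the expense of the monomer band. Aggregation is the likely, though unproven, cause, and iodoacetamide is no assurance against it. Her boxes ignore smeared material, so either construct's ratio could be inflated.

She should inspect the uncropped lanes and repeat the blot with 1% β-mercaptoethanol in the sample buffer. The dimer linked through transmembrane Cys257 tolerates this smear-clearing dose, although it may not survive conventional 5% buffer. Equimolar DTT is not a safe substitute. Both constructs need the same heat treatment and interval before loading.

Because only one laboratory's experience supports that concentration, she should begin with wild-type extract at 0%, 1% and 5%, with unused wells between them. She can trim the dose if the dimer fades or increase it slightly if smearing continues. The band near 50 kDa should be lost with full reduction and with C257A. She can then compare its ratio to the 25–30 kDa monomer between constructs, labeling the figure with the actual reductant level.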